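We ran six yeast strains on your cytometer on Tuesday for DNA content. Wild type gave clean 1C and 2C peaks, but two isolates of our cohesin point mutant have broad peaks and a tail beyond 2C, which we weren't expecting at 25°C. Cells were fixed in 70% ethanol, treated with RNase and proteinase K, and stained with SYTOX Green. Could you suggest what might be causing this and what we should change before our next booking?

My best guess is cells stuck together, since even a mildly sick mutant can separate poorly. Real missegregation comes next, as cohesin mutants can be partly defective at 25°C. Look at the leftover stained samples under a microscope, and replot Tuesday's data as SYTOX width against area.

- If you see clumps, or the tail disappears on gating singlets, sonicate for 5 to 10 seconds at low power just before running.
- If single cells remain broad, especially with events below 1C or unequal nuclei, suspect aneuploidy. Restreak from the freezer, grow several colonies at 21 to 23°C and harvest in early log phase. Distinct 2C and 4C peaks would suggest diploidisation, which calls for fresh isolates from a cross.
- If signal rises with cell size, enlarged cells may be adding background. Use equal cell numbers, about 5 million per mL of 1 µM SYTOX Green, and extend RNase treatment to overnight at 37°C.

For the next booking, bring wild type and both isolates grown at each temperature, with and without sonication, and collect 20,000 singlets at low flow on a linear scale. A tail that survives all this is probably a real phenotype.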